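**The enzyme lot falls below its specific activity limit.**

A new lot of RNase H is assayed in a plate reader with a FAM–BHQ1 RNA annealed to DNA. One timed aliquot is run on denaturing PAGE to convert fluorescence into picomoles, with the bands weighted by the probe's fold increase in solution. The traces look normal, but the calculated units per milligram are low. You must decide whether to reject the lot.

Recheck the calibration first. BHQ1 can stop quenching efficiently during electrophoresis, leaving substrate over half as bright as product. Solution-based or FRET-based weighting then substantially undercounts cleavage, lowering every activity derived from it. Chemical modification is suspected, but evidence is limited, so test your probe.

Run equimolar digested and intact standards, and divide their band intensities, digested by intact, to obtain f. Recalculate the aliquot's cleaved fraction as product/(product + f × substrate), and multiply by the input picomoles. Subtract the inactive-enzyme trace, scale to that amount at the sampling time, and recompute specific activity.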